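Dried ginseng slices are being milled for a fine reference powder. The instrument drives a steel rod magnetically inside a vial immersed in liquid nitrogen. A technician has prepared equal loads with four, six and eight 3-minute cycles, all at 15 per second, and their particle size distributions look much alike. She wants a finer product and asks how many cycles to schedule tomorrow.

Every load was run at 15 per second. The rod needs time to travel, so such rapid reversals may soften its strikes. Once the remaining particles withstand those strikes, further cycles cannot help, whereas slower, complete strokes might roughly halve the diameter. Going too slowly supplies too few strikes, which puts the optimum in between.

That explanation is untested, so she should check directly. She should compare 8, 10, 12 and 15 per second on equal fresh loads for four 3-minute cycles, keep the rate giving the finest powder, and tune time afterward.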